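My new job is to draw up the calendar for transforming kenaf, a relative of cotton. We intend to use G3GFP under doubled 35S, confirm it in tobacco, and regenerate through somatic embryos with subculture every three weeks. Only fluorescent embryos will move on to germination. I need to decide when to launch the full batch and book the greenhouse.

Every later booking depends on a reporter being visible in a tissue where we won't yet have seen it. A quick assay can show that a construct is functional without showing whether its signal lasts through differentiation.

If ours doesn't last, we will throw out transgenic embryos, blame silencing, and pay for empty benches.

Cotton gives me grounds for suspicion. There, G3GFP looks much like sfGFP and Clover in callus, then pales in embryos while they stay bright, all with the same vector and doubled 35S promoter. With no known mechanism, I can't assume that kenaf follows suit, particularly as G3GFP works in some other crops.

So the calendar will begin with one small, complete regeneration of G3GFP beside sfGFP, changing only the reporter. I'll reserve microscope time for callus, stage-matched embryos and regenerated organs from several independent lines each, using constant settings and subtracting empty-vector background. If G3GFP loses ground to sfGFP across lines, I'll drop it. If they dim together, I'll look into the promoter or tissue. The full batch and greenhouse booking will wait until one variant has proved readable in embryos.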